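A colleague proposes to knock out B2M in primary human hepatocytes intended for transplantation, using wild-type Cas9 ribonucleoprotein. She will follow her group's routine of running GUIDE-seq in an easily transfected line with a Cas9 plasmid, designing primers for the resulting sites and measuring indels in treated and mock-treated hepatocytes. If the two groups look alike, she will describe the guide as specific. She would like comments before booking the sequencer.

Amplicon data arise only where someone has placed primers, and in this plan a cell-line assay chooses every position. Anything it overlooks goes unmeasured. That produces a falsely clean result for an IL2RG guide in CD34+ cells, where the GUIDE-seq hits show only background but some purely predicted sites have low-level indels. A hepatocyte product should not rest on the same design.

Her choice of cells is right, but her list needs a second source. She should run a genome-wide search such as COSMID, accepting up to three mismatches over the 19 PAM-proximal positions, and add the dozens of likely candidates whether or not the line shows editing at them. All sites should be deep-sequenced in replicate under the intended editing conditions, with editing defined as a reproducible rise over same-donor mocks.

Any such rise calls for high-fidelity Cas9, a repeat panel and confirmation of B2M knockout. Otherwise she can report undetectable indels at the tested sites, stating nuclease and detection limit. She should book a run large enough for both lists.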